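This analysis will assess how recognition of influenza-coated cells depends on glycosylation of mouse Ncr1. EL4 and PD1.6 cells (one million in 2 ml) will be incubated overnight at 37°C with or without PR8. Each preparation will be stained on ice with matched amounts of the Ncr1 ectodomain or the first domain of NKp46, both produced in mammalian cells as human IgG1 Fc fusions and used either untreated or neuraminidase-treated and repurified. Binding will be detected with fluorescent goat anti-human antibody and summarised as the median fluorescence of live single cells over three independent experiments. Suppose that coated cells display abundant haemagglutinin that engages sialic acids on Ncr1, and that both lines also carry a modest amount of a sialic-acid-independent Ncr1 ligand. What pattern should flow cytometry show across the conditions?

I see two contributions to Ncr1 binding here. The cellular ligand is present with or without virus and doesn't need sialic acid, whereas haemagglutinin appears only with PR8 and needs the sialic acids that mammalian expression puts on Ncr1. The first domain of NKp46 lacks the membrane-proximal region responsible for haemagglutinin recognition, so it should act as a negative control.

Could coated cells simply bind any Fc fusion, through stickiness or the Fc glycan? To mimic recognition, that binding would have to rival the signal from abundant haemagglutinin engaging Ncr1. Fc glycans are largely enclosed between the heavy chains and poorly sialylated, and gating on live single cells removes the stickiest material. The NKp46 domain also carries the same tag at a matched amount, so any general increase would show up there. I'd expect it to be small.

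I also wonder about neuraminidase acting where it isn't wanted. PR8 carries its own, which could strip untreated Ncr1, but it would have to remove much of the relevant sialic acid from an excess of fusion protein during a short incubation on ice. That seems unlikely. Repurification likewise makes significant carryover of the added enzyme onto the cells unlikely.

For both EL4 and PD1.6, I therefore expect untreated Ncr1-Fc to give modest staining above background on uncoated cells and a clearly higher median on PR8-coated cells. Neuraminidase-treated Ncr1-Fc should stain uncoated cells about as well as untreated protein does, but lose most or all of the virus-dependent increase. On coated cells it should fall to roughly the uncoated level, remaining above background because the cellular ligand is still recognised. The NKp46 first-domain fusion should stay near background with or without virus or neuraminidase. Absolute intensities may differ between the lines, but the pattern should be the same.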